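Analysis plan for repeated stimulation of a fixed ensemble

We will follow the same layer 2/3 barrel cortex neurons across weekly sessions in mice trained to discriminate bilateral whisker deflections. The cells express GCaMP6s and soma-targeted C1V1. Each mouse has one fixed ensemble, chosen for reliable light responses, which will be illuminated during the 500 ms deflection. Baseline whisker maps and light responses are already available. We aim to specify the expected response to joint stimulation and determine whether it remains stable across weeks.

Expectations will be set by cell class. Sensory input recruits inhibition, yet neurons well driven by that input reach approximately the sum of their separate responses. The deficit belongs to untuned and oppositely tuned neurons. A single correction would therefore make driven cells appear facilitated, and a change in the mix of tracked cells could masquerade as a change over weeks.

1. Classification will use dedicated trials each week. Side preference will be the area under the ROC curve (AUC) for contralateral versus ipsilateral deflection. Responsiveness will be 2 × AUC − 1 for deflection versus blank.
2. Every session will interleave blanks with light, whisker and joint trials. The latter three yield the class means P, S and C.
3. For well-driven, contralateral-preferring targets, the prediction will be C = P + S, without any allowance for inhibition. For other targets, it will be C = P + S − D, with D initially 0.1 ΔF/F. Touch-silent cells are thus expected to fall below their light-only level.
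4. A pilot will replace this starting value with the observed D = P + S − C. Stability will then be assessed by modelling D against class and week, with sessions nested within mice.
5. Power calculations will assume a standard deviation for D of 0.07–0.11 across target groups and will be repeated for D = 0.05. We will budget for only about one imaged cell in seven preferring the contralateral side, and fewer also responding well to light.
6. We will check that D declines towards zero with responsiveness. We will also plot C − P against the whisker-only response of responsive non-targets across sessions, expecting lower values when the network responds strongly. These neighbours will not serve as unaffected controls, since photostimulation can weaken their sensory responses.

The starting figures have a narrow evidence base. Because suppression could be subtractive or divisive, any drift in P will be reported alongside D. Additive fluorescence will not be interpreted as linear spiking or an absence of inhibition.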